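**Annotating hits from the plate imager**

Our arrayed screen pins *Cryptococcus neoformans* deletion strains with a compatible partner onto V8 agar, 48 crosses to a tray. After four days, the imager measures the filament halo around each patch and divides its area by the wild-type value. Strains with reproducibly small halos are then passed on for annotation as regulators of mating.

1. **Label small halos "altered, direction unknown".** The imager sees only late edges. A strain missing a repressor may filament at around 8 hours and still rank low on day four, however often you rescan.
2. **Retest hits on slides bearing a thin V8 film.** Pinned patches are too crowded. Combine partners equally at matched counts, dilute, and tilt to spread, so that cells separate without abolishing control filamentation.
3. **Include each parent alone.** This exposes partner-independent filaments.
4. **Image centrally at 100–200× after about 8–9, 18 and 44 hours.** The first session matters most and should precede most wild-type filaments. Keep slides damp, at 26°C and identically illuminated.
5. **Annotate from onset and filaments per microcolony at comparable density.** An early, richer interior points to a lost repressor. A delayed, poorer one points to a lost activator.
6. **Check several calls by overexpression and early pheromone measurements.** Other groups have had mixed results, and nobody knows how often halos give the wrong sign.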